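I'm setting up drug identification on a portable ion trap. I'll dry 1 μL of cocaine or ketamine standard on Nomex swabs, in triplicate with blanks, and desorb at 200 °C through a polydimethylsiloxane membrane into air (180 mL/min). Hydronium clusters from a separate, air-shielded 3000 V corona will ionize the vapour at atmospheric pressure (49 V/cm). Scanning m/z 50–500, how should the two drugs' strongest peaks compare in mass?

Hydronium–water clusters ionize a vapour by transferring a proton to molecules that are more basic than the water in the cluster. Cocaine and ketamine are both amines with high proton affinities, so each readily forms a singly charged [M+H]⁺ ion, one mass unit above the neutral molecule. At atmospheric pressure, frequent collisions with air quickly remove the excess energy of that transfer, making this a soft form of ionization.

The combination of heat and a 3000 V corona might seem capable of breaking the drugs apart before they are measured. For that to change the strongest peak, however, a large share of the molecules would have to decompose during desorption or become energetic enough to fragment afterwards. Brief heating at 200 °C is ordinary for desorbing these drugs from swabs, and both routinely survive hotter gas chromatography inlets. Your corona is separate and shielded, so the vapour meets the reagent ions without passing through the discharge itself. A field of 49 V/cm at atmospheric pressure merely drifts the ions along and adds negligible collision energy. You may see smaller fragment peaks, such as m/z 182 from cocaine losing benzoic acid or m/z 220 from ketamine losing water, but the intact ions should dominate.

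Cocaine, C₁₇H₂₁NO₄, has a monoisotopic mass of about 303.15, so its strongest peak should be at **m/z 304**. Ketamine, C₁₃H₁₆ClNO, has a monoisotopic mass of about 237.09, so its strongest peak should be at **m/z 238**. Ketamine will also show a chlorine-37 partner at m/z 240, roughly one third as intense, which is a useful confirmation of identity. All of these lie comfortably within your scan range and should be absent from the blanks.

Cocaine's main peak should therefore sit **66 m/z units above** ketamine's.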